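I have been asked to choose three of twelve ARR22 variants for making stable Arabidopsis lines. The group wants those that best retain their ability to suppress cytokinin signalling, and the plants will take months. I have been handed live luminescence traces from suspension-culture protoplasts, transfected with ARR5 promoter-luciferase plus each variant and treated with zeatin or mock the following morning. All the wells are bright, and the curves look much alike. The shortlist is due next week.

Before ranking anything, I need to see whether the control had a response to suppress. These cells waited overnight, which raises basal light and masks most induction. They also had no added B-type regulator, without which hormone may contribute under a tenth of the integrated signal. I could easily commit months of plant work to a ranking of noise.

I will repeat the assay with four to six transfections per variant, giving about 200,000 protoplasts 3 µg reporter, 1 µg ARR2 and 1 µg variant, with total DNA equalised. I will add luciferin and begin reading at hour six, give 1 µM trans-zeatin or mock at hour seven, and stop at hour seventeen.

My response measure, S, will be the post-treatment zeatin area minus the mock area. I will rank by 1 − S(ARR2 plus variant)/S(ARR2), after confirming protein expression.

The assay is best supported for strong inhibition, so I will titrate wild-type ARR22 to see whether intermediate effects are distinguishable. If the leaders overlap within scatter, I will report them as tied.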